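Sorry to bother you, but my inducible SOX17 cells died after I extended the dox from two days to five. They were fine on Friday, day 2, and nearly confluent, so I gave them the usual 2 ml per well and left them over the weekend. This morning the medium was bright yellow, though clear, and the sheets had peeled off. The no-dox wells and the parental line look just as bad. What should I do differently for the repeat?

Your cells almost certainly overgrew and exhausted the medium. A nearly confluent well can use up the glucose and acidify 2 ml well before Monday, and then the sheet lifts. Since the no-dox and parental wells died too, neither SOX17 nor dox explains it, and clear medium makes bacterial contamination unlikely.

For the repeat:

1. Start from a healthy culture or a fresh vial, rather than rescuing these wells.
2. Seed more sparsely, aiming for about 30% confluence on day 2. Trying a half, a quarter and an eighth of your previous density will find the right level in one run. If your differentiation needs high density, keep it and feed more instead.
3. Change the medium daily for pluripotent cells or dense cultures, and otherwise every two days. Include fresh dox, which should be replaced at least every 48 hours.
4. Start dox on Monday and harvest on Saturday, or let the weekend fall when the cells are sparsest. If you must skip a feed, give 4 to 5 ml per well of a six-well plate.
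5. Keep the same controls, and collect spare wells on days 2 and 4 as insurance.

If the medium yellows within a day, increase the volume or seed lower. If sparse, well-fed controls still die, test for mycoplasma and check the incubator's CO2.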